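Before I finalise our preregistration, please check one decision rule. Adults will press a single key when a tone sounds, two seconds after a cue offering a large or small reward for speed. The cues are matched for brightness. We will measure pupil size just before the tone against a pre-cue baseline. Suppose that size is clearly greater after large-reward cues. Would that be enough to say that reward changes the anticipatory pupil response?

Yes. Trouble arises when this measure shows nothing, as it does in rewarded Stroop tasks with a fixed wait near two seconds. There, the effect appears in the slope from −700 to +300 ms around the target, or in size just after onset against a pre-target baseline.

Your rule concerns a clear positive difference, so there is no null to misread. The samples precede the tone, and cue brightness cannot explain them. Keep your paired comparison of size, and report that outcome as an anticipatory reward effect.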